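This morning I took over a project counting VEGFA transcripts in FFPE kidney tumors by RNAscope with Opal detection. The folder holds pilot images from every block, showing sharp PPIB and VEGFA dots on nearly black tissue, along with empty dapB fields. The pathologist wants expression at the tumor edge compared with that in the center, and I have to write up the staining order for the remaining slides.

Kidney tumors can be autofluorescent enough to bury the signal. When that happens, I put an alkaline peroxide photobleach between AMP3 and the first HRP reagent, because doing it before hybridization weakens the staining. Here, though, every block already shows distinct dots against a dark field. Bleaching would gain me nothing and might cost some spots. I will run the standard sequence of pretreatment with the kit's peroxide block, hybridization, amplification and detection, include the usual controls, and count both regions.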